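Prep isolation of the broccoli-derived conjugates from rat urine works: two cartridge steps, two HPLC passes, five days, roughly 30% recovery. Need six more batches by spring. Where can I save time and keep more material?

I would pool the six batches into two or three larger runs and aim for one cartridge step, keeping the second HPLC pass only for fractions that need it. First, find the losses by running any retained fractions and wastes on LC-MS, or saving 1% at each stage of the next batch. Four steps at 75% each give about your recovery, so there may be no single culprit.

Assuming these are sulforaphane or related isothiocyanate conjugates, my first suspect is dissociation, which speeds up at neutral or alkaline pH and with warmth. Collect urine on ice, acidify promptly to about pH 3, and store at −80 °C. Keep 0.1% formic acid in all solvents, remove organic solvent below 30 °C, and freeze-dry overnight.

For the single cartridge, try a polymeric reversed-phase sorbent, starting at 10 to 20 mL of centrifuged urine per gram. Wash with acidified water and elute in steps of 10, 20, 40 and 60% acetonitrile to find the narrowest useful cut. Check the flow-through and wash, because the polar cysteine conjugate can break through. If you only want the mercapturic acid, weak anion exchange with an acidic eluent is worth comparing, but avoid the usual ammonia elution.

On the HPLC, use a shallow gradient around your peaks followed by a short wash, and increase the load until purity suffers. Moving from a 10 mm to a 21 mm column with the same packing gives about four times the capacity. Collect narrow fractions, accept the pure centres, and pool the shoulders for one final rerun. If everything needs both passes, use different selectivities, such as C18 then phenyl-hexyl, and dilute with acidified water for reloading to skip a drying step.

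Trial this on a tenth of a batch, checking purity by NMR as well, since urinary contaminants can hide from UV. Three days and 50% recovery is a reasonable target. If purity drops or back pressure climbs, restore the second cartridge.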